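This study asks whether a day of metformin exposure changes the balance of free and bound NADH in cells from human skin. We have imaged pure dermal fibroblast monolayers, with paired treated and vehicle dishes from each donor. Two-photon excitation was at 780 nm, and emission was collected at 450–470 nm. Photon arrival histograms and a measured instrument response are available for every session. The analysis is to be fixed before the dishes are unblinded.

Use the standard biexponential analysis, assigning the fast component to free NADH and the slow component to bound NADH. That assignment becomes unsafe in keratin-rich cells such as keratinocytes, where keratin's roughly 1.5 ns fluorescence can pose as bound NADH, particularly with excitation at 780–810 nm. These cultures are dermal fibroblasts, which lack keratin. The existing images are suitable, and no keratin controls are needed.

We will outline the cytoplasm of each cell and apply identical binning and photon thresholds to all dishes. Each decay will be fitted with a₁exp(−t/τ₁) + a₂exp(−t/τ₂), convolved with that session's instrument response, and residuals will be checked for systematic structure. For each cell, we will calculate the free-to-bound ratio a₁/a₂ and the mean lifetime τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂).

We will plot both distributions and estimate paired treatment differences with confidence intervals, using the donor as the unit of replication. A higher ratio with a shorter τm will be read as a shift toward free NADH, with the ordinary caveat that other proteins contribute some fluorescence.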